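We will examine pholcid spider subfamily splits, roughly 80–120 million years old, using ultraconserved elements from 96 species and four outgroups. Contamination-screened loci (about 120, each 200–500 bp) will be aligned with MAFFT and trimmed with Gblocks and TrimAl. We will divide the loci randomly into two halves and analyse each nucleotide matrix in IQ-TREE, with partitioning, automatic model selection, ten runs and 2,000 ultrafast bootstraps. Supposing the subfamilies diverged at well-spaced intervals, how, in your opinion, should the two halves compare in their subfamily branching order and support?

These are nucleotide matrices spanning roughly 100 million years, so the faster sites may have changed repeatedly, and lineages with similar base composition could attract one another. Standard model selection accommodates multiple substitutions and rate variation, but generally assumes the same composition across the tree.

To overturn a subfamily relationship, that misleading signal would have to outweigh the real changes along the branch defining it. This is mainly a danger where internal branches are very short, whereas these splits are well spaced. Ultraconserved cores evolve slowly, trimming removes much of the poorly aligned flanking sequence, and 96 species help to break up long branches. Random allocation also gives both halves much the same mixture of rates and compositions, so any residual bias would be shared and would be unlikely to set them against each other. Agreement measures repeatability, but nothing here suggests a bias strong enough to make it misleading.

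Each half will contain about 60 loci, or roughly 20 kb before trimming losses, which should be ample for well-separated divergences. Those intervals also limit conflict from incomplete lineage sorting, and ten searches make a poor local optimum unlikely.

I expect the two halves to recover the same subfamily branching order, with ultrafast bootstrap values of about 95–100 at most or all of those nodes. Small differences in support, and a few rearrangements among closely related species, would be normal.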